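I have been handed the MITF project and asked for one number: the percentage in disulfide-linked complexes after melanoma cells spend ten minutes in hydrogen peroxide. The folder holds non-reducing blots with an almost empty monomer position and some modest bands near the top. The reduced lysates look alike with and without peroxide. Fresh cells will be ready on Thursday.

My first thought is to use the monomer loss, but the upper bands gain far too little to account for it. Most MITF could remain monomeric and simply escape the antibody until reduced. That would also distort ratios within the lane. The reduced lysates cannot help me locate it, since everything was converted to detectable monomer before loading.

I need reduction to follow separation, which means a diagonal gel. On Thursday I will give the cells 100 mM N-ethylmaleimide (NEM) for five minutes before lysis, mix ladder into the samples, and run duplicate non-reducing lanes slowly. One set gets blotted directly. The other gets excised, soaked in 500 mM DTT (65 °C, 15 minutes), and run sideways into second gels under reducing buffer before blotting. Too little DTT could leave monomer hidden, so I must confirm that recovery plateaus.

My number will be the off-diagonal signal at monomer height divided by all signal at that height, using unsaturated exposures. I will call it semiquantitative, and compare reduced samples with and without NEM in case it weakens binding.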